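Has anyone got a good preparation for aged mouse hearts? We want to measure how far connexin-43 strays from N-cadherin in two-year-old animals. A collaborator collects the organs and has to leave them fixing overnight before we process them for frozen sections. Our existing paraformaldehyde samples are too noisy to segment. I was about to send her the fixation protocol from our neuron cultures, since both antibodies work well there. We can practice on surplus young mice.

Send her a heart recipe instead: 6 mL of 40% glyoxal in 74 mL PBS, making 3%, with an explicit instruction to add neither acetic acid nor ethanol. Culture protocols based on glyoxal commonly include both. Success on neurons does not predict success in myocardium, where less than 1% acid can leave N-cadherin as dim as your present samples. You would lose the very landmark you are measuring from. Ethanol alone costs less contrast, but offers no apparent benefit for these targets.

She should record the pH, perfuse the left ventricle with PBS and then fixative, and keep the hearts immersed overnight at 4°C. After washing, use successive overnight baths of 15% and 30% sucrose, freeze and cut. Before blocking, give sections an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20.

This advice rests on little data, so use your surplus mice to check it against 15-minute and overnight paraformaldehyde. Line profiles across discs should give higher peak-to-valley ratios than your old samples, with connexin-43 next to N-cadherin in young hearts.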